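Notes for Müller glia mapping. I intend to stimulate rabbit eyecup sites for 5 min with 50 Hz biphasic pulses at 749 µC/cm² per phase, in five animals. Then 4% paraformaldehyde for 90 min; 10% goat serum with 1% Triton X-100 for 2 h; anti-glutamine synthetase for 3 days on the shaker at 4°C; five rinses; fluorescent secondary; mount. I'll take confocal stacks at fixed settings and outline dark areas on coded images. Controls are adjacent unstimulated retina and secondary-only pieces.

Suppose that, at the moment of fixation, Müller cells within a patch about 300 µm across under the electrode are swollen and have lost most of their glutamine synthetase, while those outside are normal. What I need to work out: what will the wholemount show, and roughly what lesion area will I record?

Your map depends on whether processing preserves the difference present at fixation. Glutamine synthetase is soluble, so it is fair to ask whether 1% Triton could wash it out of healthy cells and erase the contrast. Ninety minutes in 4% paraformaldehyde should crosslink it adequately in tissue as thin as rabbit retina. The detergent then mainly opens membranes, and three days gives the antibody reasonable access. Adherent vitreous could slow entry, but it would have to suppress most of the normal signal to hide your patch, and the Müller endfeet lie right at the surface.

The swollen patch might also tear during peeling, shaking or rinsing, leaving a hole that looks like enzyme loss. However, fixation crosslinks the damaged cells to their neighbours before the long incubations, and a patch this small is supported on all sides. Much of it would have to detach to mislead you about the cause, and tearing would have to extend beyond its edge to enlarge the outline. That is unlikely with gentle handling. You can confirm continuity from residual fluorescence in the stacks or a transmitted-light view.

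Finally, fixation, mountant and coverslip pressure can alter dimensions. With an aqueous mount and a supported coverslip, a rough allowance of 5–10% in diameter changes the area by about 10–20%. Swelling may lift the patch out of its neighbours' focal plane, but stacks covering the full depth will accommodate that.

You should see a roughly circular dark patch under the electrode site, perhaps with faint, enlarged Müller profiles, surrounded by the bright, regular mosaic of normal cells. The secondary-only pieces should be nearly blank. With a radius of 150 µm, you will record about 71,000 µm², or 0.07 mm², with roughly 0.06–0.085 mm² being reasonable after mounting and outlining.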